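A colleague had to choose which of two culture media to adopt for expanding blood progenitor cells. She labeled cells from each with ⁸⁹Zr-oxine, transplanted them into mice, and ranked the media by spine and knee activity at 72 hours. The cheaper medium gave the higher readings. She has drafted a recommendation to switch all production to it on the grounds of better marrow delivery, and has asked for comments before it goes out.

The recommendation should wait, because the cheaper medium could have won by producing cells that die sooner. Their released zirconium would settle in bone and be scored as delivery. Adding dead-cell or free-isotope animals would flag the possibility, but could not clean up the ranking.

She should repeat both arms with intramuscular deferoxamine at 50 mg/kg, given first 30 minutes ahead of transplantation and then three times daily through 72 hours. Starting early is essential, as deposited zirconium is difficult to recover. Each medium also needs an unchelated group to show how much of its signal is removable.

The drug appears to spare label inside living cells, which she can confirm by comparing retention in deferoxamine and buffer for both products. She should measure leftover background with free ⁸⁹Zr under the same dosing, and count marrow separately from bone. An advantage that persists in the marrow of chelated mice would support switching. Even then, the approach has had only limited testing, and retained activity does not prove that the cells are alive.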